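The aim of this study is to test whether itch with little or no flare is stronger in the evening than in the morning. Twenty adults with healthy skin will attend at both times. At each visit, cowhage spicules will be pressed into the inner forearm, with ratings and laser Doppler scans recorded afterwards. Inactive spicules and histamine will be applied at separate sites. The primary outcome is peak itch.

Widespread flare requires mechano-insensitive C-fibres, and their recruitment depends on how an agent is delivered. Cowhage produces a large flare when injected as extract, apparently by reaching deeper endings. Our delivery is by spicule, which typically dilates only around 1 cm², so cowhage will be retained as planned. We will compare each participant's evening and morning peak itch as paired observations. As routine quality control, we will multiply pixels exceeding baseline noise by pixel area, check the approximate 1 cm² cutoff against both controls, and review any trial showing spreading flare.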